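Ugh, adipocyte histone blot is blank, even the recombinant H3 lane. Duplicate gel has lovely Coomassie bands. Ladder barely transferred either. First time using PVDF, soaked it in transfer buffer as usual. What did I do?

You almost certainly missed the methanol wetting step. Unlike nitrocellulose, PVDF is so hydrophobic that transfer buffer won't wet it, even with 20% methanol, so protein can't get into the pores and bind. That explains both the faint ladder and the blank recombinant H3, and your Coomassie says the samples are fine.

Next time, put the membrane in 100% methanol for 15 to 30 seconds, until it turns evenly translucent. Rinse it in water, then equilibrate it in transfer buffer for five minutes. Keep it wet while building the sandwich, and rewet it in methanol if white patches appear. Use 0.2 µm membrane if you have it, because histones can pass through 0.45 µm. A good starting point is a cold wet transfer at 100 V for 45 to 60 minutes, in Tris-glycine with 20% methanol and no SDS.

The blank membrane isn't worth reprobing, and the Coomassie gel is fixed, so run a fresh one. Before blocking, stain the new membrane with Ponceau. You should see the core histones clustered between about 11 and 17 kDa, which tells you in five minutes whether to spend antibody on it.

If that's still blank, stain the gel you transferred from. Plenty of histone and ladder left behind points to poor contact or low current, so check the buffer and add a sponge if the cassette is loose. An empty gel suggests a reversed sandwich or transfer straight through the membrane. Make sure the PVDF is on the positive side, and put a second sheet behind it. If that catches histones, shorten the run. You can also go back to nitrocellulose, which works well for histones at 0.2 µm.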